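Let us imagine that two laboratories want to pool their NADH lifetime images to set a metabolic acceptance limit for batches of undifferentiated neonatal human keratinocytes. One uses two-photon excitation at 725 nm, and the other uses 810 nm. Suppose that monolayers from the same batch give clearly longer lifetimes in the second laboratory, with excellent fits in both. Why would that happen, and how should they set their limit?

Wavelength alone takes these cells from roughly one nanosecond to one and a half, so a pooled limit would partly grade the laser setting. Keratin is probably masquerading as bound NADH, though another emitter hasn't been ruled out.

Have them step through 725, 750, 780 and 810 nm on the same fields, with fibroblasts alongside, to locate the rise. Both should then try one wavelength below it, within 720–750 nm. We don't yet know that this measures metabolism better, so they should call their ratios apparent and validate the limit against oxygen consumption.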